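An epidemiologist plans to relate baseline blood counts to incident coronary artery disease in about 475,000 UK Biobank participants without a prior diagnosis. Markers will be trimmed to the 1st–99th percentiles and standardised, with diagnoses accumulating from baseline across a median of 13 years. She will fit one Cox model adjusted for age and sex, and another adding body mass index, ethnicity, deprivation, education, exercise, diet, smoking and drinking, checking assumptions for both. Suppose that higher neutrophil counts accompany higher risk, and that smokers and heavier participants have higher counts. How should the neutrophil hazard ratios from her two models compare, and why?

The comparison depends on what the neutrophil coefficient absorbs in each model. Smoking and greater body mass both raise coronary risk and, as supposed, accompany higher counts. With only age and sex included, neutrophils receive credit for some of that risk. The fuller model compares people with similar smoking habits and body size, removing much of this contribution. Deprivation, inactivity and poor diet probably act in the same direction.

One possible complication is that hazard ratios are non-collapsible, so adding strong predictors can move an estimate away from one even without confounding. To reverse the expected change, this would have to outweigh the confounding removed. With most participants remaining free of disease and a modest effect per standard deviation, it should be small beside the influence of smoking and adiposity.

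Another is that missing lifestyle data could leave the models with different participants. Those omitted would need to be numerous and have a markedly different association to overturn the comparison. That is unlikely, and fitting both models to the same people removes the issue.

The age- and sex-adjusted hazard ratio should therefore be the larger, with the fully adjusted ratio closer to one and probably still above it. A fall from 1.20 to 1.12 per standard deviation would illustrate the pattern, although the facts given do not fix its size. The attenuation reflects risk shared with the added covariates. Any remaining association need not be causal, since smoking and adiposity are measured imperfectly.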